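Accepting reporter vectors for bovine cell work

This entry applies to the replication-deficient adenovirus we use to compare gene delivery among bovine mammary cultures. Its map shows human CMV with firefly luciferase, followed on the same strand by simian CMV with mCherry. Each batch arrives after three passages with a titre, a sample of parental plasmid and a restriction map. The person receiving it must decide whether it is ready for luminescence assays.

Luciferase is flanked by CMV homologues, which can recombine and nearly eliminate it within three passages, even at roughly 61% identity.

1. Extract DNA from the purified batch, because the plasmid can stay intact while the virus changes.
2. Digest both DNAs to release luciferase, since titre and red fluorescence survive its loss.
3. Compare that band with backbone bands, as deletion rates are too poorly known to predict.
4. If it is substantially weakened, rebuild with CMV and EF1α and retest. Unrelated promoters remove the shared sequence responsible.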